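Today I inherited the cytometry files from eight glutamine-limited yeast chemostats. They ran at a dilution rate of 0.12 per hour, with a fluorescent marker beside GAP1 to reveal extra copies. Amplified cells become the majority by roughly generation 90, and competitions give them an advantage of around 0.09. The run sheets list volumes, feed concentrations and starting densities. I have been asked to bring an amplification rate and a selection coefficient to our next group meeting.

My first instinct is Wright–Fisher with a matched effective population size. But with s near 0.1, I should expect a convincing curve, the right s and a rate three to five times too high. The rate soaks up timing errors from ignoring how a chemostat grows. Agreement with the competitions would vouch only for s.

So I need to simulate the vessel from inoculation, with ancestor, GAP1 variants and other adaptive mutants. I'll use Monod growth, track glutamine supply, uptake and outflow, and draw Poisson divisions, washouts and mutations in short steps. A generation is ln(2)/0.12, or about 5.8 hours, counted from the run sheets' zero. Maximum growth rates give s = ln(2) × (r_variant/r_ancestor − 1).

I'll train a spline-flow posterior estimator on 50,000 simulations from wide log-uniform priors, repeat with a fresh set, and fit the eight populations individually.

The size of the bias is only thinly established, so I'll also fit both models to simulated chemostat runs with known rates and check error ratios and coverage. My slide will show the chemostat estimate, marked as model-dependent.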